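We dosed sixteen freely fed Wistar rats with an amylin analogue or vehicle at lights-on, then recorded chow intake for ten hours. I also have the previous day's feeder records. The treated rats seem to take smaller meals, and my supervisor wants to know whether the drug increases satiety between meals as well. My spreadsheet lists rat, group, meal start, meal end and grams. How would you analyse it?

The customary satiety ratio, interval divided by meal size, rises when meals shrink even if waits stay unchanged. It ignores leftover food and treats baseline waiting as proportional to intake.

Instead, start from zero after a long pause in yesterday's records. Across each gap, reduce fullness x to max(0, √x − k × gap/2)², then add the next meal. Choose a common k that best predicts held-out vehicle intervals.

Fit `interval ~ fullness * group + (1 | rat)` using meal-end fullness, and compare slopes and waits at matched fullness. Amylin slows emptying, so claiming greater sensitivity requires measuring emptying separately.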